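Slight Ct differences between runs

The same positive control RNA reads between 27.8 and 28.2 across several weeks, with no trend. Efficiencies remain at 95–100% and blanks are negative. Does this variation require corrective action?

No. A range of 27.8 to 28.2 over several weeks is very good reproducibility for RT-qPCR. It amounts to about 15% either side of the midpoint in apparent concentration, which ordinary differences in pipetting, reverse transcription and threshold placement readily explain. With no trend, good efficiencies and negative blanks, you can accept the runs and carry on.

If you don't already have acceptance limits, plot the control Ct from about 20 runs and set warning limits at two standard deviations and action limits at three. With data this tight, those limits may flag harmless variation, so a fixed tolerance of about 0.5 cycles either side of the mean is a reasonable alternative if your quality system allows it. Use the same threshold setting each time so that the values are comparable.

It would be worth investigating a result outside the action limits, a sustained shift, or six or seven runs moving in the same direction. Try a fresh control aliquot first, since degrading RNA is a common cause of rising Cts. Keeping single-use aliquots at −80°C and noting reagent lot changes on the chart will make any future shift easy to trace.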